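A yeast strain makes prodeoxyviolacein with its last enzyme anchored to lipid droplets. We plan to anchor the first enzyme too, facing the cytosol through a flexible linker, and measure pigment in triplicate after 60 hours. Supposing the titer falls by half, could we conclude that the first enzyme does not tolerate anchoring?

The new fusion is being judged at a site that already has an occupant. Where capacity is limited, a perfectly functional arrival can lower output simply by taking up room. A second drug can likewise hinder a transporter's export of the first, possibly by occupying its inner site.

Here the first enzyme may displace the last from the droplets, and a sound fusion would be blamed as defective. Co-anchoring can cut yield sharply, probably through competition for surface, though not all labs find a penalty.

Test the first enzyme's fusion alone against the unanchored parent. Also test the last enzyme, whose substrate is the most hydrophobic, alone in each orientation. Then compare the double with the best single fusion and blot both proteins. If each helps alone but titer and abundance fall together, suspect crowding and keep the best single anchor.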